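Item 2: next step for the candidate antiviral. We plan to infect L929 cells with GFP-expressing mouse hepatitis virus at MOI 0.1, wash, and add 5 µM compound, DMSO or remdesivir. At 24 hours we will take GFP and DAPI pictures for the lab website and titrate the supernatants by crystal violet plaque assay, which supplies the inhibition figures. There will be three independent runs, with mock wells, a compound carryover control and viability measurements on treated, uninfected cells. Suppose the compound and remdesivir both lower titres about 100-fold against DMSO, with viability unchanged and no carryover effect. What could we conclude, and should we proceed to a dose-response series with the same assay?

At MOI 0.1, roughly a tenth of the cells take up virus before the wash, and the compound arrives after those first infections have begun. Over 24 hours the virus replicates, leaves and infects neighbours, also spreading by cell fusion. The drug could act on replication, assembly, release or later rounds of entry, and each would lower the supernatant titre. The DMSO monolayer may be heavily damaged by harvest, with some early progeny already decaying at 37 degrees, but that would tend to shrink the measured difference rather than create a hundredfold one.

A harvested virion then travels into the plaque assay along with some compound. Residual drug could suppress plaques there, but serial dilution reduces it and the carryover control, by your supposition, shows no effect. Dying host cells would also make less virus, but viability is unchanged in treated, uninfected cells. That does not exclude every subtle effect on cell physiology, though it makes general toxicity a poor explanation. Leftover inoculum is reduced by the wash and is common to all arms, while remdesivir shows that the assay detects inhibition.

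The fluorescence could mislead if the compound quenched GFP, or if syncytia distorted cell counts. However, those pictures go only to the website. The inhibition figures come from holes in a crystal violet stained monolayer, which form whether or not the virus glows, so even loss of the reporter would leave the counts valid. Three independent runs are adequate for an effect this large compared with ordinary plaque assay scatter.

You could conclude that 5 µM compound reduces infectious mouse hepatitis virus yield in L929 cells about a hundredfold under these conditions, without detectable cytotoxicity. The result would not identify the target or the affected step, or establish activity against other coronaviruses. Nor would matching remdesivir at one concentration show equal potency, since either drug could be on the plateau of its curve. That is the question a concentration series answers, so proceed to the dose-response with the same assay and its existing controls.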